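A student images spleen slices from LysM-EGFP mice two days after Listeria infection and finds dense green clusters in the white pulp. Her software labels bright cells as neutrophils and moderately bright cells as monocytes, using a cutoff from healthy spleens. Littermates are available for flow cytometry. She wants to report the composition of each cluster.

**How should the two populations compare in brightness?**
Expect largely overlapping histograms. The reporter follows lysozyme promoter activity, and established splenic listeriosis erases the resting gap.

**How can she confirm this?**
Because the evidence is thin, she should run matched infected and healthy spleens at identical cytometer settings. Within CD11b-positive cells, she should compare EGFP between Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes, checking that the healthy populations separate.

**What can she report if the infected peaks merge?**
She can report total myelomonocytic cells per cluster. Splitting that total requires an independent label.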